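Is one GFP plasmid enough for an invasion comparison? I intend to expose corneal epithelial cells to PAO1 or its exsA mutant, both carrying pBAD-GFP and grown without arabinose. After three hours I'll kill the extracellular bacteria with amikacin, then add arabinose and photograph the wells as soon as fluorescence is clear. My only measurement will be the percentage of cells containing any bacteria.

An invasion count like this is built in three stages. Bacteria enter cells, amikacin kills those left outside, and arabinose lights up the protected survivors. Each green-positive cell therefore records an entry that took place before induction.

The shared label becomes a concern when people follow what the bacteria do afterward. Arabinose plus pBAD-GFP decreases PAO1 effector secretion in broth, and fewer bacteria show cytoplasmic spread in corneal cells than with a type III secretion promoter reporter. For an overnight comparison of location, you would give wild type that reporter.

Your bacteria first meet arabinose after entry is over and the outside population is dead, so induction cannot have changed which cells they invaded. You also score promptly, and a cell counts equally whether its bacteria occupy a vacuole or the cytoplasm. Switching to the reporter would actually cost you any cells containing only bacteria with secretion switched off.

Keep pBAD-GFP in both strains, induce them identically, and compare the percentages of invaded cells as planned.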